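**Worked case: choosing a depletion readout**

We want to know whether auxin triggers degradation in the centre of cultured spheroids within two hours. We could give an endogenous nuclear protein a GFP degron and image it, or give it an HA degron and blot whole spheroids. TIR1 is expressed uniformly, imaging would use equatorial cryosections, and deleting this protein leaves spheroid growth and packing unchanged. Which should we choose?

Dim signal at depth might seem troublesome, but sectioning exposes the centre directly. A subtler concern is that a bulky addition can weaken its carrier. Fluorescent tags on yeast Golgi enzymes can prevent recovery of an already compromised mutant, probably for this reason. In degron experiments, such weakening can make vehicle controls resemble depleted cells and hide a phenotype, so functional comparisons favour a minimal degron with a short epitope.

That error requires a readout that depends on the protein's activity. Here we measure only its disappearance, and even a dead protein would leave the spheroid's packing unchanged. The fusion may well be impaired without altering the answer.

Choose GFP, since a blot would average centre and rim together. Section auxin-treated and vehicle-treated spheroids at two hours, image them with identical settings, and plot nuclear fluorescence against distance from the surface.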